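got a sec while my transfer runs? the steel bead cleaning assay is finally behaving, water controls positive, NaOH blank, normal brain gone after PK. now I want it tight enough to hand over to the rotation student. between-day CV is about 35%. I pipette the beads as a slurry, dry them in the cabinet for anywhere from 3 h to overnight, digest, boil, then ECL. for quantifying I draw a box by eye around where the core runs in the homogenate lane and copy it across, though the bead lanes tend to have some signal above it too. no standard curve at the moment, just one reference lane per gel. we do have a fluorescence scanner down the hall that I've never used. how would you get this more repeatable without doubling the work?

I'd fix the box, bead count and drying time first, since those cost almost nothing.

1. Re-analyse your old images with one fixed box spanning about 17 to 37 kDa, with local background subtraction. PrP dried on steel can survive PK without shifting down, so your homogenate-based box probably misses a varying share of the resistant signal. Check that the digested normal lanes are blank up there too. If so, write into the protocol that unshifted bands count as residual contamination, so the student doesn't dismiss them as failed digestion.
2. Count or weigh the beads, because steel settles too quickly to pipette evenly.
3. Pick one drying time, say 16 to 18 hours in a closed box with desiccant, as drying affects how readily material comes off.
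4. Freeze single-use homogenate and PK aliquots, fix the digest time and mixing, and stop with 2 mM Pefabloc.
5. Replace the reference lane with four twofold dilutions from one big digested batch. Report results against that day's duplicate water controls.
6. Try the scanner on a duplicate blot, using low-fluorescence PVDF and a near-infrared secondary at about 1:15,000 if it has that channel. Switch if your weakest samples remain visible. Otherwise keep ECL with unsaturated exposures.

If the CV stays above about 20%, run one frozen pooled eluate on three days. Scatter there means the blot, while steady values point to the bead steps. Have the student do one run alongside you before handing over.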